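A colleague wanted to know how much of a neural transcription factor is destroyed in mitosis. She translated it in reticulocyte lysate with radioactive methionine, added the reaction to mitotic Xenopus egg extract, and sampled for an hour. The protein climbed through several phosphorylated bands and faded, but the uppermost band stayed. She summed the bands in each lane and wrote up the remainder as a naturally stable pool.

These bands reflect two rounds of kinase exposure, first in lysate and then in extract. Phosphates gained during translation can hasten conversion to a hyperphosphorylated form that escapes destruction, inflating her stable pool. She should split a translation and treat one portion with bead-bound alkaline phosphatase for 30 minutes at 37°C. Both portions then go through desalting spin columns, which remove the beads, and into the same extract. A later top band and less final signal after treatment would reveal the bias. The evidence comes from one protein, so hers needs this comparison.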